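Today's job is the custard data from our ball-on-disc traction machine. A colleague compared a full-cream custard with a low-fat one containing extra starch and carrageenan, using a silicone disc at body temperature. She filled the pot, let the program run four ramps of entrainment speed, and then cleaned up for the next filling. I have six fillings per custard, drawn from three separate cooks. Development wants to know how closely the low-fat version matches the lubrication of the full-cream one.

Successive ramps on one filling of a thickened emulsion measure successive states of it, because shear and warmth keep altering its structure. A rolling ball works the sample too, so I have six replicate fillings at each of four stages.

My habit would be to delete ramp 1 as bedding-in. But the low-fat custard may lose friction faster, and I could end up reporting a match that only exists after it has broken down. Averaging all four ramps would also shrink any initial gap.

So, at each speed, I will add each custard's six ramp 1 values, divide by six and calculate their standard deviation, then repeat for each later ramp. That gives four panels against log speed, each comparing both custards. I will also compare (μ₁ − μ₄)/μ₁ at the low-speed peak, calculated per filling, and see whether the cooks agree.

I don't yet know how much these custards change, or whether the disc contributes. High friction returning with every refill on a used disc would exclude permanent wear as the explanation. A drop only on new discs would suggest conditioning.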